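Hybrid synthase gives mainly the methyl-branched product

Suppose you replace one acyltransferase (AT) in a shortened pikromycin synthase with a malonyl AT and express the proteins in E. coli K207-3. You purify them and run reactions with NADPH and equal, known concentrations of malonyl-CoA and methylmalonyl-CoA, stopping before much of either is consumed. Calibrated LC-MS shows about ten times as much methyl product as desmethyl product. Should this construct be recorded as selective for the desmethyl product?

The usual approach is to read selectivity straight from the product ratio, and its weakness is that the ratio also reflects which building blocks were available. That matters when the products come from living, propionate-fed K207-3. In those cultures, malonyl-CoA supply limits desmethyl production, and a pikromycin hybrid with a usable malonyl AT can make mostly methyl product. Such cultures need malonate, together with the importer MatC and the ligase MatB, before the domain is rejected.

Here, however, the cells only supplied the protein. The products formed in a tube where you set both extender concentrations, and neither ran low. The host's malonyl-CoA supply has no bearing on this measurement, so the ordinary reading applies.

Divide the molar amount of desmethyl product by that of methyl product, and report the result, about 1:10, with the substrate concentrations and reaction time. Record that the construct favours the methyl product under these assay conditions. If you need mainly desmethyl product from an equal mixture of extenders, move on to another swap design.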